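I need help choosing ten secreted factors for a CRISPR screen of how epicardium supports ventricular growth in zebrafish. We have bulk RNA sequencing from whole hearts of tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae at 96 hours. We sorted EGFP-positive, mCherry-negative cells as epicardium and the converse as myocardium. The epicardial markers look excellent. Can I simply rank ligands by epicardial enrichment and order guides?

Hold the order until you know how well your sample represents the ventricle. In these fish, some ventricular epicardial cells have weak mCherry signal, and your gate would have rejected them. Your ranking could therefore favor outflow tract ligands and miss ventricular ones. Both regions express the usual markers.

The evidence is limited and the size of the skew is unknown, so measure it. Take sensitive confocal sections through intact 96-hour hearts and count, by region, the epicardial cells with and without red signal.

If ventricular double positives are confirmed, sort again after removing the outflow tracts. Use unlabeled and single-color controls, and retain live green singlets including the dimly red ones. Check their frequency against your ventricular counts. To guard against doublets, confirm high postnb, wt1a and aldh1a2 and low sarcomeric RNA compared with red-only cells. Rank ligands from those libraries.

If you cannot repeat the sort, describe your data as tcf21-positive epicardium probably enriched for outflow tract. Verify each candidate's ventricular expression in situ, and do not treat missing ligands as absent.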